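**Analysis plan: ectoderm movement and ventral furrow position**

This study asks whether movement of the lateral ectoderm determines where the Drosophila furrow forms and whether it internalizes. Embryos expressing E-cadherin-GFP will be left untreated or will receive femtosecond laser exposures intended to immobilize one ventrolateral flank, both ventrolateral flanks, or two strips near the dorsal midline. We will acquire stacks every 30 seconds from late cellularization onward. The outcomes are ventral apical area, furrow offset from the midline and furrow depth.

**Critical requirement.** All cauterization will be focused at the epithelium–vitelline membrane interface, because attachments made there persist through mesoderm invagination. We will avoid the apical cytoplasm, where a focus only 2–5 μm beneath the surface yields a bond that resists and later gives way. Grouping embryos simply by treatment could then mix restrained and freed tissue, understating the need for ectoderm movement.

**Procedure.** Starting conditions will be a 1,030 nm, 50 MHz beam, about 200 mW at the filled back aperture of a 1.1 NA water objective, and 40 ms exposures. Each 150 μm row will run parallel to the anterior–posterior axis and take approximately 12–20 seconds. The operator will refocus along it to stay against the membrane.

**Analysis steps.**

1. We will build a kymograph across every row for the full invagination period. Early immobility will not qualify as attachment, because the normal ventral shift of about 35 μm begins some six minutes after ventral apical area has fallen by 20%.
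2. We will define release as renewed ventral motion of treated cells, including tearing from the site, and score each side independently.
3. Each row will count as stationary only before release. An embryo's measurements will end at its first release, since freeing one side can permit delayed invagination.
4. We will compare outcomes at matched times among embryos with verified attachment, and report the releases in each group.
5. If unwanted releases occur, focal depth will be the first setting corrected.

**Predictions.** A single intact row should draw the furrow toward itself. Paired ventrolateral rows should spare apical constriction but stop internalization. Rows within about 45° of the dorsal midline should generally allow it.

**Limitations.** The depth criterion reflects practical experience, and neither failure rates nor holding times have been characterized. We will therefore observe attachment in each embryo and recalibrate if the optics or stage change.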